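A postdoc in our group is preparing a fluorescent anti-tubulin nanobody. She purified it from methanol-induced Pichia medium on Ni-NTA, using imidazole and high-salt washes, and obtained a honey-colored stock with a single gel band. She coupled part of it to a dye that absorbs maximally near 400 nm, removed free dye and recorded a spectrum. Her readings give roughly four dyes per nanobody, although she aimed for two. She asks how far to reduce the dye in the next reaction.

She should leave the dye ratio alone until she has scanned the unlabeled stock. A nanobody ought to be colorless, and hers probably carries the yellow pigment that Pichia cultures can deposit on secreted proteins. It stays bound through salt and imidazole, however good the gel looks. Its broad absorbance near 400 nm would be counted as dye in her calculation, so cutting the reagent could leave her with an underlabeled probe.

If that peak appears in the unlabeled material, she needs cleaner starting protein. The decisive change is to wash the resin-bound nanobody with lauryldimethylamine N-oxide (LDAO). Triton X-100 is ineffective for this purpose.

1. She should dialyze more culture medium against PBS and bind it to Ni-NTA, reserving a small portion for a control without detergent.
2. Using 20 mM Tris, 150 mM NaCl, pH 8.0 throughout, she should first apply 20 column volumes with 20 mM imidazole.
3. Next come 20 column volumes with 1% LDAO, which carry the pigment away.
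4. Another 30 column volumes with no additive clear the LDAO.
5. Buffer with 300 mM imidazole then releases the nanobody.

Before labeling, she should compare treated and control spectra at the same protein concentration, referenced to elution buffer. The treated sample passes if it is colorless and shows no absorbance over 350–500 nm. Little protein should be lost, but experience extends to only a few nanobodies, so she should check the LDAO fraction on a gel and test both samples for tubulin binding. Weaker binding would justify trying 0.1–0.5% LDAO, with another scan because removal is uncertain in that range. Any detergent-sensitive application also requires a measurement of LDAO carryover.

She can then exchange into labeling buffer, repeat her original reaction and remove free dye. The number of dyes per nanobody is (Amax / εdye) / [(A280 − CF × Amax) / εprotein], where Amax is the absorbance at the dye's peak, each ε is a molar extinction coefficient, and CF is the supplier's 280 nm correction factor. That value will tell her whether the reaction needs adjusting.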